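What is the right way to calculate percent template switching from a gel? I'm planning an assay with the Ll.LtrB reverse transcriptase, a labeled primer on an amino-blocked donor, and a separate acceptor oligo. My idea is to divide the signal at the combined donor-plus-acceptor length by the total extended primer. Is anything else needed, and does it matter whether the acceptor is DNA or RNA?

Add a lane with primed donor and enzyme but no acceptor, and compare it with the complete reaction at the switched length on the same gel. If your acceptor is a duplex, keep its complementary strand in that control.

You need this with either DNA or RNA acceptors. The enzyme can continue onto another donor, entering at its end or partway along, in spite of the block. That can produce cDNA close to your expected size with no acceptor sequence. We know this from sequenced clones, but the size of the contribution hasn't been pinned down, so your ratio could overstate switching by an unknown amount. Don't rely on lowering the salt, since switching looks much the same at 100–200 mM KCl as at 450 mM NaCl.

With a negligible control signal, your formula is reasonable. With an appreciable one, either call the result an upper bound or excise, amplify, clone and sequence the complete reaction's band. Align against all the input strands, including the donor's interior, and credit only reads containing acceptor.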